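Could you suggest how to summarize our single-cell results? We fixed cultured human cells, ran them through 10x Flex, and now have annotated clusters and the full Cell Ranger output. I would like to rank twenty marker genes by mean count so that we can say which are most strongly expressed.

Your ranking compares different genes, and each Flex total usually sums three probes that can differ more than a hundredfold. At equal abundance, a gene with one working probe could read threefold lower than one with three.

From the raw probe matrix, compute each probe's mean over all real cells, including zeros. Consider dropping probes below 0.2 of their gene's highest mean, averaging the remainder per cell, and then normalizing. This heuristic has no proven accuracy benefit, so compare it with the default ranking and flag markers that change places.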